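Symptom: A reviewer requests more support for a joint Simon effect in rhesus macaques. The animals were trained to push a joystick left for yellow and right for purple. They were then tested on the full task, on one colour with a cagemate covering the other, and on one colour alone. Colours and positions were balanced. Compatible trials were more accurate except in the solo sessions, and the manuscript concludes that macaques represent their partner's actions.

Possible cause: Monkeys never taught to wait may push on every solo trial. That yields 50% at both compatibility levels and guarantees a zero difference.

Check: Tabulate go and no-go response rates by animal and condition. If both are near 100%, the control has failed.

Remedy: Using central stimuli, reward both correct pushes and correct withholding, gradually lengthening the wait. Rerun all conditions and verify that withholding persists. The effect may now occur without a cagemate, although reports conflict, so test your own animals. Until then, a failed control cannot support co-representation.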